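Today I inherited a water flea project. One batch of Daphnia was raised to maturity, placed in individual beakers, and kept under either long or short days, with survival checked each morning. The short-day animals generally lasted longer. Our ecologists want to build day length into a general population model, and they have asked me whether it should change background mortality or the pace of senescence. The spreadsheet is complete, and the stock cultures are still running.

I must start independent cohorts before choosing either term. In a Gompertz fit, h(t) = a·exp(bt), a higher background a can be offset by a shallower slope b. A handful of early losses under short days could masquerade as slow senescence, and no interval from this batch includes differences among batches.

For every cohort, I will set time zero at the lighting change and obtain survival curves and a Cox hazard ratio first. Then I will estimate a and doubling time, ln(2)/b, per arm, with intervals. I will inspect the fits against Kaplan–Meier curves and try both late entry and censoring the longest-lived animals.

Next I will compare lighting effects across cohorts through z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), where Δb is the slope difference between arms, and treat log(a) the same way. Only an effect that repeats in sign and magnitude gets a label.

I am borrowing this concern from a small mouse literature, so Daphnia may prove steadier. Until I know, the ecologists should run their model both ways.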